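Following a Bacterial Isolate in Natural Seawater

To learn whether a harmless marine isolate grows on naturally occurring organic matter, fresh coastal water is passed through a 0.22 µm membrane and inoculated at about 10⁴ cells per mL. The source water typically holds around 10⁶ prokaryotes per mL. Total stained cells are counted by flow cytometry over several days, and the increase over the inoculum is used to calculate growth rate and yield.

The inoculum here is only 1% of natural abundance, whereas fresh filtrate commonly retains about 10%. The medium may therefore supply 10⁵ native cells per mL, outnumbering the isolate ten to one. Comparing later totals with the inoculum would suggest an elevenfold increase even if nothing divided.

Estimate the starting total as inoculum + f × N, where N is source abundance and f is the fraction passing. Allow 0.09-0.15 for polyethersulfone and roughly 0.01-0.23 if the material is unknown. Supporting data are sparse, so determine f for every batch from filtrate and source counts, with the threshold set to detect weakly stained cells.

If carryover rivals the inoculum, refilter through 0.1 µm and count again, since some bacteria still pass. Then count each flask immediately after inoculation and use that value in ln(Nₜ/N₀)/t.

Incubate uninoculated medium in parallel. The native cells are a small-bodied, taxonomically distinct subset of the community, and they can grow, so they cannot be subtracted as a fixed blank. If they remain numerous, a strain-specific count is needed to attribute growth to the isolate.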